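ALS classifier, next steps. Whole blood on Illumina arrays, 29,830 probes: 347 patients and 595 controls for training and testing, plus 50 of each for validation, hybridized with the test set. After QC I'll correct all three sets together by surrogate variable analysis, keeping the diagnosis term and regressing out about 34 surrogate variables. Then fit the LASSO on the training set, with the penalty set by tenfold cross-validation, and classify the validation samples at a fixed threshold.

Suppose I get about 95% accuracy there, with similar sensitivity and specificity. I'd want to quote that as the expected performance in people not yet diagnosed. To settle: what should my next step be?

I should redo the analysis with the validation diagnoses hidden from every processing step. The 95% is not an independent estimate and should not be quoted.

The problem is the joint correction. Keeping the diagnosis term means that each sample's label helps determine the surrogate variables and what gets subtracted. Variation that happens to align with diagnosis is preserved while other variation is removed, so the validation profiles can be pushed towards their own labels. With 34 surrogate variables and nearly 30,000 probes, the LASSO can combine many small shifts into strong separation. Tenfold cross-validation on the corrected data shares the leak, and balanced sensitivity and specificity offer no protection. An undiagnosed person has no label to supply, so this procedure could not even be run on them.

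I'll estimate the correction from training samples only and apply it to held-out samples without labels, using frozen surrogate variable analysis. That fitting must also be repeated within each cross-validation fold. Then I'll lock the probes, penalty and threshold and classify the validation set once. I expect lower accuracy, though only the rerun can show how much lower.

Even that figure will describe known patients versus controls, hybridized alongside the test set. A claim about undiagnosed people needs a separately processed cohort sampled at first referral, including conditions that mimic ALS, with diagnoses established afterwards.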